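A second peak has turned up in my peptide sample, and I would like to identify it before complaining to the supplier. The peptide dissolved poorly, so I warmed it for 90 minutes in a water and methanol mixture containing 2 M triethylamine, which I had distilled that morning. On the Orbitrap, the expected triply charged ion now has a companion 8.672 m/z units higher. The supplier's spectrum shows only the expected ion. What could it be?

Multiplying 8.672 by three gives 26.016 Da, which points to an acetaldehyde Schiff base at the N-terminus. Triethylamine can carry enough acetaldehyde to do this even after distillation, so test your reagent before blaming the synthesis. Check for shifted b ions with unchanged y ions. Then stir n-propylamine into the amine solution at 7–9 mol% of the triethylamine, and leave it for 20 minutes at room temperature before dissolving fresh peptide. Run an untreated preparation alongside. If pretreatment removes the companion, use it routinely.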